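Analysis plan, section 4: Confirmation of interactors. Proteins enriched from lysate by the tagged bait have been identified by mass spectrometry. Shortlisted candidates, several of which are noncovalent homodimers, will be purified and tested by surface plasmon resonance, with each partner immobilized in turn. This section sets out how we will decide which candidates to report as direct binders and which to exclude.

Lysate can contain free subunits, whereas concentrated purified protein is mostly assembled, so bait that recognizes a dimer interface can fail in both orientations. Before excluding any homodimer, we will amine-couple it sparsely and apply 10 mM glycine for 30–60 seconds, stepping from pH 3 toward 2 until the immobilized response halves. We will then reinject bait in running buffer. Specific, concentration-dependent binding will retain the candidate. Negatives will justify exclusion only after halving and will otherwise remain unresolved. Because supporting evidence is limited, an unrelated acid-treated protein will control for stickiness.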